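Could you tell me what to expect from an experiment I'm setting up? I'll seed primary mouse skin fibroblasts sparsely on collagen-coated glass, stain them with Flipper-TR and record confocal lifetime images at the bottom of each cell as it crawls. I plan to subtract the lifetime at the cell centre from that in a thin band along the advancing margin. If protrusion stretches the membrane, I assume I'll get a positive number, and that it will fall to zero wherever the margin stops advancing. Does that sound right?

You may well get a positive number even where nothing advances. On glass, U2OS and RPE1 cells show a high-lifetime rim 1–2 µm wide at retracting edges too, and in micropatterned HeLa it survives actin arrest. The optical slice probably catches higher-lifetime membrane curving upward. Your thin band would sit right on such a rim, so check for one in your fibroblasts.

Take images 10 min apart to avoid phototoxic actin arrest, and call edges protruding or retracting when they move faster than 0.2 µm/min. Plot lifetime for at least 10 µm inward from each kind. Then give 1 µM latrunculin A for 30 min and repeat on cells that remain spread.

Protruding U2OS and RPE1 edges show a roughly linear fall over about 10 µm, and that is the shape to look for. A narrow peak shared by both edges that outlasts the drug is no evidence of protrusive tension, whereas a long slope that vanishes depends on actin.

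If your retracting and arrested edges are flat, use the raw profiles. Otherwise, drop the outer 2 µm and report the slope beyond it.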